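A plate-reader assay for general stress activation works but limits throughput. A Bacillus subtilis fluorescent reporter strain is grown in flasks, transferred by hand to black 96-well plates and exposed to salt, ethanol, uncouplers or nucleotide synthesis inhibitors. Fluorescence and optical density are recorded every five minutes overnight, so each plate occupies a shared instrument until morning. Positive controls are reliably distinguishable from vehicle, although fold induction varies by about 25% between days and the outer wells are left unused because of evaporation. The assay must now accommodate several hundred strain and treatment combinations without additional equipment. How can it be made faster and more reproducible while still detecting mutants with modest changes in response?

I would switch to an endpoint assay, incubating plates in a shaker and using the reader for only a few minutes each. First run one overnight kinetic experiment with wild type and a known weak mutant to choose one or two times per treatment, probably between 30 and 120 minutes for salt, ethanol and uncouplers. Mycophenolic acid depletes guanine nucleotides and can take around three hours to reach half its response, so give it separate plates and a later read, and time other nucleotide synthesis inhibitors individually. Pick times when the signal is well up but has not yet plateaued, when partial defects are usually clearest.

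Replace the flasks with 96-well precultures inoculated from arrayed glycerol stocks. Dilute into 150 µl of a single batch of defined medium, allow at least three doublings, and treat at a flask-equivalent OD600 of about 0.2 to 0.3. Start the long incubations more dilute, so that vehicle wells do not reach stationary phase and activate σB themselves. Differences in growth state are the likeliest source of the daily variation. Add stressors from prewarmed 10-fold stocks with a multichannel pipette, keeping solvent constant and staggering plates to match their reading times. Avoid chilling or leaving cultures unshaken, since both can trigger stress responses.

Short incubations in a humidified box should make the outer wells usable, which you can check with one uniformly treated plate run for your longest incubation. Keep ethanol on separate plates because its vapour reaches neighbouring wells.

Give every plate medium blanks, reporter-free cells, a sigB deletion and four to six wild-type wells per treatment, with a vehicle well for each strain. Fix the gain, subtract background and divide by OD. Then express each mutant's increase over vehicle relative to wild type on the same plate. This cancels much of the day effect and avoids dividing by a noisy baseline.

For modest phenotypes, use a dose giving roughly half-maximal induction and run three or four independent days with shuffled positions. If normalisation brings variation down to 10%, four replicates should reveal differences of around 25%. Retest hits with full kinetics, especially slow growers, because an endpoint can mistake a delay for a weaker response.

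If reader access is unpredictable, stop translation with about 100 µg/ml chloramphenicol, provided the strains are sensitive, and read later after checking that the signal holds.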